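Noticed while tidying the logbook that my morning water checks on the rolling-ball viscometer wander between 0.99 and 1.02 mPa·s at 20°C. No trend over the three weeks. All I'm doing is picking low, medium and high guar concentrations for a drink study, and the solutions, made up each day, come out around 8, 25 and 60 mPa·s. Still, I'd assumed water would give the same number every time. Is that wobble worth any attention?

No, that wobble is fine. Water should read about 1.00 mPa·s at 20°C, so I'm within 2%, with no drift. Its viscosity changes by roughly 2.4% per degree, and a few tenths of a degree plus ordinary timing variation would cover what I'm seeing.

My guar levels differ by more than twofold at each step, so this can't affect which ones I pick. Making up the solutions probably adds more variation anyway, which makes consistent weighing, mixing and hydration time a better use of my attention.

I'll keep the morning check and carry on. If water starts trending or repeatedly falls outside about 0.97 to 1.03, I'll check the temperature, look for bubbles and clean any guar film off the tube and ball.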